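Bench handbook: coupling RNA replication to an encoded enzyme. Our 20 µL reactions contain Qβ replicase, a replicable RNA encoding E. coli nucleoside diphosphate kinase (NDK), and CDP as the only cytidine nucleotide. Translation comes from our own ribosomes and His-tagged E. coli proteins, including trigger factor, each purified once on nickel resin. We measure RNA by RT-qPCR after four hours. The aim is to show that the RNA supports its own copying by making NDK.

1. Leave out trigger factor as well as purified NDK. This matters most, because the chaperone is dispensable and can keep high NDK activity despite stringent repurification. Products that require it need a batch proven clean.

2. Assay every stock before and after cleaning, since a 0.1% impurity in a micromolar component supplies nanomolar NDK. Incubate at twice working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP with a fluorometric kit. Run a control lacking CTP to reveal ATP that myokinase makes from ADP alone.

3. Pass all remaining tagged proteins through two consecutive affinity columns, because one can leave host enzyme behind. Begin with high salt and nonionic detergent washes, and let the assay guide changes.

4. Wash the ribosomes, which can also carry NDK. Make base buffer from 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold in base buffer containing 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin at 150,000 g for two hours at 4°C. Rinse and dissolve the pellet in base buffer with 30 mM KCl, then repeat the wash. Clear residual detergent and salt by three cycles of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

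5. Compare the finished mixture with a blank and NDK standards of 1.6 and 16 nM, because small residues add up. Confirm that replication responds to NDK mRNA.

6. Measure translation yield, as cleaning can lower it. Replication may work with too little protein to quantify on a gel, so reserve some less purified mixture for expression checks.

7. Measure background CTP formation with and without creatine kinase, and likewise myokinase. The evidence for this procedure comes from one laboratory and does not settle whether either must be removed.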